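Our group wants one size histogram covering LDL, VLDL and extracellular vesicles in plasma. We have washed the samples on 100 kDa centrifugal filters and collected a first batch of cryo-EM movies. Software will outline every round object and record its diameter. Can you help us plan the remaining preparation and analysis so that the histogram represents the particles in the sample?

The natural first move is to pick everything and expect LDL to dominate. However, your filters retain immunoglobulins, fibrinogen and some albumin despite washing. Each image superimposes all that protein, obscuring LDL while larger VLDL stays discernible. Your histogram would undercount LDL and skew upward, so split the work by target.

1. Use the existing grids to detect VLDL. Accept thin vitreous ice with filled 30–80 nm spheres, even if it is grainy. Vesicles will be occasional, and 18–25 nm objects are only putative LDL.
2. For clearer VLDL and vesicles, run plasma through a 35 nm size exclusion column. This clears the background but depletes LDL and HDL.
3. Size LDL by NMR, or pilot a separate density ultracentrifugation.
4. Train vesicle segmentation on bilayers, measure with a Hough circle transform, and check each preparation against manual annotations.

Report separate distributions. The evidence for masking is qualitative, so no correction factor exists. You can test it by imaging equal amounts of purified LDL in buffer and spiked into your retentate.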